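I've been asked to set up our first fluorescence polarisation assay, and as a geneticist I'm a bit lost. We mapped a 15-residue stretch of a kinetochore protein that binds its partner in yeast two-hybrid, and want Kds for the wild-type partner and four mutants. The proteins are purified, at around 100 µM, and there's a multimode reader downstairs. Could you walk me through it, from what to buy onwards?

You'll keep a fluorescent version of your peptide at a fixed, low concentration and add increasing amounts of each protein. Free peptide tumbles quickly and gives low polarisation, while bound peptide gives a higher value. The protein concentration halfway up the curve is the Kd.

First check that the reader has polarisation optics for fluorescein, about 485 nm excitation and 530 nm emission. Order 1 to 2 mg of the peptide at 95% purity, with N-terminal fluorescein on a short spacer and a C-terminal amide, plus a few milligrams unlabelled. Buy black, non-binding 384-well plates too. Dissolve the labelled peptide in DMSO at about 1 mM and freeze aliquots in the dark.

Start with the wild type in 20 mM HEPES pH 7.5, 150 mM NaCl, 0.01% Tween-20 and 0.5 mM TCEP. Ideally, exchange the proteins into this, since glycerol raises polarisation. Make sixteen twofold dilutions starting with your stock, and mix 10 µL of each with 10 µL of 20 nM labelled peptide. That gives 10 nM peptide and 50 µM to 1.5 nM protein, using about 80 µL of stock for triplicates. Include peptide-only and buffer-only wells. Spin briefly, leave for 30 minutes in the dark and read, then reread at an hour to confirm it has settled. Ask the reader's owner to help set the gain and G-factor.

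Expect roughly 40 to 80 mP (millipolarisation units) for free peptide, often rising by 100 or more. Fit a one-site binding curve with a baseline, using the quadratic form if the Kd is below about 100 nM. Check that excess unlabelled peptide reverses the signal, then run all five proteins together on three separate days. Report mutants that never approach a plateau as lower limits on Kd.

If the wild type shows little change or unexpectedly weak binding, try the dye at the other end, since a dye can sometimes hinder binding even at an end that tolerated a protein fusion. Also consider phosphorylation, which many kinetochore interactions need and yeast may have supplied.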